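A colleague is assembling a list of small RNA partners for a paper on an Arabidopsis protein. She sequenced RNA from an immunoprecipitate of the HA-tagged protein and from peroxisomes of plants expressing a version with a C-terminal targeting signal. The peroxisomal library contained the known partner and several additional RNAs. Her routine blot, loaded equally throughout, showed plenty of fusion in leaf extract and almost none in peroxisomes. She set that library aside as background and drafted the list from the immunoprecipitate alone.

The blot does not justify discarding the library, and doing so may remove real partners from the paper. An HA-tagged protein can carry RNA into peroxisomes efficiently while being barely detectable there, even with an antibody against the protein itself. Its abundance depends on how long it survives and stays, as well as on import. What she lacks is a test of whether the RNA's arrival depends on targeting.

She should grow the targeted line beside the identically tagged, untargeted line, confirming that the signal sits at the extreme C-terminus. An untagged version is worth including if she has an antibody against the protein. Otherwise, she should keep the tag minimal. She should then purify peroxisomes in parallel from about 20 grams of fresh, never frozen, leaves per sample, recovering RNA and protein from each.

The fusion and hydroxypyruvate reductase belong on separate blots. She should load more peroxisomal protein for the fusion, choose the amount with a loading series, and state the difference.

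The decision rests on the known partner. Across biological replicates, it should appear in peroxisomes only with the signal, while both lines contain it in total extract and give comparable marker recovery. If that holds, the line is valid however faint its band. If neither cargo nor fusion is detectable, import remains unproven, and she should consider a buried C-terminus.

She can then compare the targeting-dependent RNAs with her immunoprecipitate of the untargeted protein. Extra RNAs are plausible, probably because cargo builds up over time and remains enclosed after dissociating. Before listing them, she should use immunoblots or mass spectrometry to check that other RNA-binding proteins did not carry them in.

The evidence for such faint bands is limited, which is why her fusion needs its own test. The paper should not claim degradation or export, nor infer affinity or the fraction imported from cargo levels.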